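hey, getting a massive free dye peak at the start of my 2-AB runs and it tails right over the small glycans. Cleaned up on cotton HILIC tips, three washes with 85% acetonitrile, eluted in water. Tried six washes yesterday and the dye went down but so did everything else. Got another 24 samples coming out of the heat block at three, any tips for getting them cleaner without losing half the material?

Go back to three or four washes and make them stronger in acetonitrile. At 85%, repeated washing can strip small glycans, while 2-AB still washes out at 95 to 96%.

1. Cool the reactions and dilute to about 95% acetonitrile just before loading, for example 5 µL plus 95 µL. Too much DMSO or water weakens binding. Load any cloudiness too, as it can contain glycans.
2. Rinse the tips with water, equilibrate in 95% acetonitrile, and load by pipetting up and down about 20 times.
3. Wash four times with 95 to 96% acetonitrile, using a fresh well each time so you aren't drawing dye back up. Wipe the outside of the tip too.
4. Expel all the wash, then elute twice with 10 to 20 µL of water into a clean tube.

Before three, try this on leftover labeled material or a dextran ladder, and keep the flow-through and washes so you can recover any losses. If time is tight, the labeled samples can wait at -20 °C in the dark.

If dye still tails, use a second fresh tip or an amide HILIC SPE plate, which has more capacity. Also inject in 70 to 80% acetonitrile, since a watery injection smears early peaks on HILIC.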